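Dear colleague,

Triethylamine is meant simply to adjust the pH of a peptide sample before mass spectrometry. Yet it can carry traces of aldehyde, which condense with the peptide's amino terminus. The analyst then sees heavier species that weren't in the original sample and may misidentify them.

Similarly, a maleimide dye is meant to label a protein's cysteine. Given an overnight incubation, it also attaches to amines, even when the cysteine is blocked. The protein fluoresces and may respond in a binding assay, so the misplaced label goes unnoticed.

In both, a group that nobody counted takes part in the chemistry. Now to your project.

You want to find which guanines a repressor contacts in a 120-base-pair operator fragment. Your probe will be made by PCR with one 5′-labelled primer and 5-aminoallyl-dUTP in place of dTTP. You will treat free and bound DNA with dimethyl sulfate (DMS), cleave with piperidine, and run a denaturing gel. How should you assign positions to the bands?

Your uncounted participant may be the modified base. If it yields bands that you count as guanines, you will place the contacts too far toward the 3′ end. The analogy only raises that suspicion, but there is also limited direct evidence. In an aptamer, aminoallyl-dU gives bands after either DMS or formic acid followed by piperidine. Nobody has established why, so I can't offer you a scavenger or a shorter incubation.

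Check your duplex by making a dTTP version and putting both probes through both reactions without protein. Compare patterns, since mobilities may differ. If the extra bands appear, number from the modified probe's own formic acid ladder, reading A, G and aminoallyl-dU. Read its DMS lanes as G and aminoallyl-dU, and score contacts only at guanines.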